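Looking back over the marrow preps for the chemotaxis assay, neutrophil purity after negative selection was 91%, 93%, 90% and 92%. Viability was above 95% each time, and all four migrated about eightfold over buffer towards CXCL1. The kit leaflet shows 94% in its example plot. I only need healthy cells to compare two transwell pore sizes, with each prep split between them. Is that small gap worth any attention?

No, those are good preps. Purity of 90 to 93% is normal for negative selection from mouse marrow, and the leaflet shows one example obtained with the manufacturer's own mice and gating. Your viability and consistent eightfold response to CXCL1 say the cells are healthy. Because each prep is split between the pore sizes, both get the same few contaminating cells, and further purification would only cost you yield and risk activation.

Go ahead with the comparison, keeping cell input, CXCL1 concentration and incubation time the same. Run duplicate or triplicate wells and analyse the results as pairs, with each prep as one biological replicate.

Give each pore size its own buffer control, and report the percentage of input migrated as well as the fold change. Larger pores can let more cells through in both conditions, so they may give a higher yield but a smaller fold response.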